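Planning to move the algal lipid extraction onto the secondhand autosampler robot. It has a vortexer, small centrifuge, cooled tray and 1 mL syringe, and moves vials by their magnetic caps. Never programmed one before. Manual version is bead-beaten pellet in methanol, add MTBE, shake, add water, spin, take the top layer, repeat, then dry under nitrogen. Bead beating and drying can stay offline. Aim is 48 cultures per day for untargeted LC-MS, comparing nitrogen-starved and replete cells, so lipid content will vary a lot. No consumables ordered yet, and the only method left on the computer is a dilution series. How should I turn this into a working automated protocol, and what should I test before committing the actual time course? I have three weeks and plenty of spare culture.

I'd keep your MTBE chemistry, scale it to 2 mL vials, and let the robot take over after bead beating. First get the model's manual and confirm that the software controls every module. Then order a trial pack of compatible glass vials, magnetic screw caps with plain PTFE discs, and a spare syringe.

Avoid silicone-backed septa here. Repeated piercing cracks their PTFE face, and vortexed MTBE then extracts siloxanes that can suppress ionization and waste MS/MS scans. Use a conical side-port needle (point style 5), since blunt ones can core the discs and clog. PTFE doesn't reseal, so keep pierced vials cold and dry the extracts promptly.

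Copy the dilution method for its liquid transfers, teach the vial positions, and build up this sequence:

- Load 225 µL of bead-free methanol homogenate containing internal standards.
- Add 750 µL MTBE and vortex for five minutes.
- Add 190 µL water, vortex for 30 seconds, and spin balanced for three to five minutes.
- Transfer 500 µL of upper phase to a capped vial in the cooled tray, at around 4 °C.
- Add 500 µL of pure MTBE (premixed solvent can separate in the reservoir), then mix, spin and collect another 500 µL.
- Wash the syringe with isopropanol and MTBE between samples.

MTBE drips and forms bubbles, so pre-wet the syringe, aspirate at about 10 to 20 µL per second, and add a small air gap. Set the needle at least 3 mm above the highest interface you see with real extracts.

In week one, run solvent only, checking transfers by weight, cap pickup, leaks, debris and evaporation through pierced discs over your longest wait. Background can vary by supplier, so take blanks through every puncture and vortex, and check for siloxane peaks 74.019 apart. In week two, compare six robot and six manual replicates of both starved and replete cells, aiming for CVs below 15 to 20%. Put blanks after starved samples to reveal triglyceride carryover. Also test a biomass series, roughly 0.5 to 5 mg dry weight, and choose a load where both conditions respond linearly. Triglycerides may need a second, diluted injection.

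Use week three for a randomized 48-sample rehearsal with pooled QCs. Twenty minutes per sample means 16 hours, so overlap steps or drop the second extraction if recovery allows, watching phospholipids and lysolipids especially. Check whether waiting homogenates accumulate free fatty acids or lysolipids from lipase activity, and load smaller batches if so. If the centrifuge proves unreliable, spin offline and automate only the liquid handling.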